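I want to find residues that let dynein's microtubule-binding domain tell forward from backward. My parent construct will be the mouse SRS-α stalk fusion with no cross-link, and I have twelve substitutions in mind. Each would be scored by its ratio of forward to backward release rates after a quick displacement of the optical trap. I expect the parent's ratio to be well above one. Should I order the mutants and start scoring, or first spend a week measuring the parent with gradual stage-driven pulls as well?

The week on the parent comes first. My screen assumes that the ratio describes the protein, but this construct gives faster forward release with trap jumps and no detectable directional difference with slow ramps. I could score twelve mutants very precisely and still be wrong to call any hit a direction sensor.

I'll split one parent preparation between the two assays, and follow the full ramp procedure before adjusting anything. The trap stays put while the stage travels back and forth along the microtubule. For this weak binder, about 0.025 pN/nm and 225 nm/s gives the nominal 5.6 pN/s. I'll throw out attachments that don't start at zero force, then take the actual loading rate r(F) from straight-line fits over the 200 ms preceding rupture. For forces over 0.5 pN, the off-rate is k(F) = r(F)p(F)/S(F), with p the probability density of rupture forces and S the share of bonds lasting to F.

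Next I'll lay those rates over the jump rates, forward and backward separately. Ramp ruptures will cluster around 1 pN, so I need jumps down there too, or I'll have no verdict. I expect the backward rates to match and the forward jump rates to sit higher.

It is tempting to blame the jump's loading spike, but event selection or the forces each assay reaches could also be responsible. As a first probe, I can slow the rise alone, holding the plateau fixed and making sure few bonds break before it. Rates sliding toward the ramp values would favor loading history. Steady rates would send me to the other protocol differences.

If the assays agree, I'll screen with jumps in the range where they do. If they split as expected, I'll report both for the parent, describe the screen as mapping a protocol-dependent asymmetry, and put every hit through ramps too.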